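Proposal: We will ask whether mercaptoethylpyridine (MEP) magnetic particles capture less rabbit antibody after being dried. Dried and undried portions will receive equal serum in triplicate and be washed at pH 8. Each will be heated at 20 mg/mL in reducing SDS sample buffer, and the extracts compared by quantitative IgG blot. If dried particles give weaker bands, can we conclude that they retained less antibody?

Review: Binding is being inferred from what leaves a dense suspension in one extraction. That can mislead when a gentle eluent leaves protein able to stay on the surface. At this concentration, MEP can yield under 20% of its antibody to 50 mM acetate at pH 4, versus about 75%, less pure, to 0.5 M, with further acidification of little use. Reports conflict, so anyone eluting with acetate should check their own release.

However, that problem requires the binding interaction to survive extraction. Hot reducing SDS unfolds the antibody and coats it with detergent, disrupting the noncovalent contacts that hold it to MEP. Acetate strength never enters into it. Proceed as written, and read consistently weaker bands as less antibody retained by the dried particles.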